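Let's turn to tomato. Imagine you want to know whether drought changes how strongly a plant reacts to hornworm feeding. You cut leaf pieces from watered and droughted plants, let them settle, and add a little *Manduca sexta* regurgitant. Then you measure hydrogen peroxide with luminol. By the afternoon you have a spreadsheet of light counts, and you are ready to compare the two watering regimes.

Before you do, ask what the regurgitant does to the light itself. Secretions from another caterpillar, *Mythimna loreyi*, dampen luminol emission at just one part in five hundred, enough to make responding rice leaves appear silent. That evidence covers one insect and one plant, so test yours.

Leave out the leaves. Add 2 µM peroxide to water and to working-strength regurgitant, wait five minutes, and subtract each one's unspiked reading. Divide the regurgitant's increase by the water's. A ratio far below one means your spreadsheet understates the peroxide.

What then? If you dilute, you lose stimulus along with inhibitor. If you heat, a small inhibitor will probably survive. So you dialyze. Put cleared, unheated regurgitant in 3.5 kDa tubing, give it a night in cold water with several changes, and keep what is in the bag. Repeat the spike test, then start at one part in a hundred, allowing for any swelling. Measure before treatment and about one, three and five hours later, with water controls for both regimes.

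Do confirm that tomato still responds. Fatty acid conjugates can leave during dialysis, so you are now asking how drought affects the response to the larger molecules.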